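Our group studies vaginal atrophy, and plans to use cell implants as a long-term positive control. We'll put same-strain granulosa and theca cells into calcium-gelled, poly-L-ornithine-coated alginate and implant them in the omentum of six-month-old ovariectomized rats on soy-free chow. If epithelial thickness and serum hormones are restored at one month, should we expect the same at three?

Your benchmark depends on cells behaving consistently inside a gel for months. Prolonged residence in tissue can modify a support material, and secretion may shift selectively, with no outward sign of graft failure.

The secretion your epithelium depends on is estradiol, and that is the one these implants can partly lose, beginning around day 40-60. It tends to stay above untreated levels, so I can't say whether the tissue would thin. If it did, your positive control would weaken and flatter every treatment compared with it.

Allow for lower estradiol at three months even if progesterone is unchanged, FSH and LH remain low, and the capsules look sound and full of living cells. It isn't inevitable: results conflict across labs for unexplained reasons, and uncoated subcutaneous beads can last twelve weeks without a decline.

Track estradiol every week to day 90, and include ovary-intact rats as a second benchmark, plus empty-capsule rats for the baseline. A fall with flat progesterone points more towards the gel, perhaps its calcification, than towards luteinization. Strontium gelling may prevent it, on thin evidence, so pilot that alongside calcium before adopting either as your standard.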